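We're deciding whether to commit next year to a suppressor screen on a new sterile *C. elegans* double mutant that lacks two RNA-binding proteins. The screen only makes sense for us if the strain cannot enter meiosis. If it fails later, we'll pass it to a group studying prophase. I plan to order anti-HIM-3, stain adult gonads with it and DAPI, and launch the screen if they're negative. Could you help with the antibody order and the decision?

Broaden the order before staking a year on it. A worm mutant can enter meiosis with no detectable HIM-3, and if yours does, you would be seeking suppressors of a nonexistent block. This is known from just one strain, so test how yours behaves.

Order monoclonal anti-REC-8 (use at 1:20), anti-HIM-3 (1:200) and anti-GLH-2 (1:200), and budget for phospho-specific anti-SUN-1 (1:1000). Stain the mutant beside wild type for REC-8, HIM-3 and DAPI, 24 hours after mid-L4 at 20°C.

- If the three readouts agree, keep that panel.
- If HIM-3 is missing from wild type too, repair the staining.
- If only the mutant lacks HIM-3, yet has crescents and reduced nucleoplasmic REC-8, confirm penetration with GLH-2 and stain pSUN-1. A positive zone establishes entry. Without one, postpone the decision and try another marker.

For a blocked reference, use *gld-3 nos-3* and confirm that it lacks marker staining. Avoid *gld-2 gld-1*, where roughly two thirds of germ lines enter meiosis.

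Hand the strain over if it enters. Launch the screen only if nucleoplasmic REC-8 persists throughout and meiotic morphology and markers are absent.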